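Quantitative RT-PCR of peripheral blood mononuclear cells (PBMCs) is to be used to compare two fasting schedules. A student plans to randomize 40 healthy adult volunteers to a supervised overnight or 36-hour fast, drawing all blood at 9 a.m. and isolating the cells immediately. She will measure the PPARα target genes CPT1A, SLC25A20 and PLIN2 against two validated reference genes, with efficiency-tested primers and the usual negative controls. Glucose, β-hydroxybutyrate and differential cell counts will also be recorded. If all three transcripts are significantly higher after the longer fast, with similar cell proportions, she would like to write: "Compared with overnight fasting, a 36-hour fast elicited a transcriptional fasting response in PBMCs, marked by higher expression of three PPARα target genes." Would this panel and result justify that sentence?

These genes owe much of their standing as fasting markers to tissues such as liver, where incoming fatty acids activate abundant PPARα. The first question is whether that reasoning carries over to blood cells. PBMCs are directly exposed to circulating fatty acids, which are expected to rise between an overnight and a 36-hour fast, and they use the same machinery for mitochondrial fatty acid import and lipid storage. The panel is therefore biologically appropriate.

What carries over less securely is the dominance of PPARα, since PPARδ and PPARγ can regulate overlapping genes in these cells. That would undermine a claim that PPARα caused the increase. Her sentence, however, only identifies the genes as PPARα targets, which they are. The cause it names is the longer fast, and that is what she randomizes. Likewise, three related genes could not establish a genome-wide program, but "marked by" tells the reader exactly what the evidence is. Although quantitative PCR measures transcript abundance rather than synthesis, "transcriptional response" is ordinary usage for such a change.

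A mixed cell population could show higher expression simply because its composition shifted, but the claim is conditional on similar proportions. Finer subsets could still move, though a minor subset would need a very large change or extreme expression of all three genes to explain the result. Drawing all blood at 9 a.m. controls time of day, and immediate isolation limits changes outside the body. Validated reference genes and tested efficiencies address normalization, while supervision and β-hydroxybutyrate provide evidence that the fasts really differed.

None of these concerns defeats the claim as worded. If all three transcripts are significantly higher with similar cell proportions, the sentence is justified, and she should proceed as planned.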